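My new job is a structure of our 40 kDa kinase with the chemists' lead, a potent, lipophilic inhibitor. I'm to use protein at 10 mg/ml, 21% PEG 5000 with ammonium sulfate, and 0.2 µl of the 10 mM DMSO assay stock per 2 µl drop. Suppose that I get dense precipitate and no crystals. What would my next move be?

I'm borrowing a stock from a dilute application for a concentrated one. Water can accommodate a trace of something oily, but a large dose tends to separate once its carrier thins out. The assay needs only a trace, whereas my drop gets 0.9 mM. My instinct would be to add less, yet that could buy me crystals with half-empty sites.

A compound that behaves in DMSO can still precipitate enough in PEG and salt to prevent growth, so I'll try rescuing it with another solvent first. I'll request powder and make it 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, still adding 0.2 µl. The recipe rests on little evidence, so I'll run it beside DMSO, each with no-protein and no-ligand drops, and accept a crystal as the complex only after seeing an omit map.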